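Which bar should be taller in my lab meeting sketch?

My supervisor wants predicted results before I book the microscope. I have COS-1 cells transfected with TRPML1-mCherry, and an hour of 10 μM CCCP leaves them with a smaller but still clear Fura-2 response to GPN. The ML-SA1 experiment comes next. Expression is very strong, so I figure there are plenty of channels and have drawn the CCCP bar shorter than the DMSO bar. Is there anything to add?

I would draw it taller. Having plenty of channels does not mean that they are all open, or that content alone limits the peak. Release goes roughly as number of channels × probability of opening × Ca²⁺ driving force. CCCP generates ROS that persistently increase the middle term. The resulting leak can explain your smaller GPN response, while easier opening boosts the response to ML-SA1. Purely as arithmetic, twice the opening with 80% of the driving force gives 60% faster release.

To test this, first find an ML-SA1 concentration well short of maximal. Run each probe on a different sister coverslip, without Ca²⁺ and with 1 mM EGTA. Remove the baseline and normalize each CCCP peak to its DMSO counterpart. If GPN lands under one and ML-SA1 over one, you probably have a channel that stays active between stimuli. If both drop, depletion may simply have outweighed sensitization.

Leave the bar's exact height open. GPN is an imperfect gauge that can also release ER Ca²⁺, so back up your interpretation by looking for increased basal current in patched endolysosomes.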